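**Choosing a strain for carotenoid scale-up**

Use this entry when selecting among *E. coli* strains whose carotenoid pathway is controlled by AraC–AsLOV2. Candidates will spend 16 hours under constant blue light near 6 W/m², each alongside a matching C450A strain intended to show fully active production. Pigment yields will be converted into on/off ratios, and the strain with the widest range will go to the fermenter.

1. **Do not treat illuminated C450A as fully active.** This exposure switches the mutant hybrid off, so good candidates could rank poorly.
2. **Grow C450A and insert-free AraC strains under the complete schedule, beside duplicates in foil.** These pairs separate insert-dependent changes from general effects on pigment.
3. **Compare each pair.** A change confined to C450A rules it out as a light-insensitive control, a role that requires unchanged output.
4. **Wrap a duplicate of every candidate too.** This gives its true dark yield. Scale up the strain with the best wrapped-to-lit ratio.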